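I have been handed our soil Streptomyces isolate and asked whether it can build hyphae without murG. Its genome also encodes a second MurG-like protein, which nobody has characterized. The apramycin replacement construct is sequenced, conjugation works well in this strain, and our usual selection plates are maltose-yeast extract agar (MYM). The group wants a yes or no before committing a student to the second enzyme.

That second MurG-like protein catches my eye, because it makes a viable mutant plausible without guaranteeing that I can recover one. In Kitasatospora viridifaciens, murG deletions can be unobtainable on MYM yet grow normally there after selection on high-sucrose L-phase medium (LPMA). Empty MYM plates could therefore make me answer no wrongly.

I will select on LPMA, which contains 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar, plus 25 mM magnesium chloride and 5% horse serum after autoclaving. After about 20 hours at 30°C, I will overlay with apramycin (50 µg/mL) and nalidixic acid, then keep the plates for two weeks.

Restreaking stays on LPMA, since the gene only leaves at the second crossover. Once sensitive PCR finds no intact murG, I will move the mutants promptly to MYM and look for hyphae.

The precedent is one gene in one species, and our enzyme may not substitute. I will check by selecting on both media, with a dispensable gene deletion as a delivery control.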